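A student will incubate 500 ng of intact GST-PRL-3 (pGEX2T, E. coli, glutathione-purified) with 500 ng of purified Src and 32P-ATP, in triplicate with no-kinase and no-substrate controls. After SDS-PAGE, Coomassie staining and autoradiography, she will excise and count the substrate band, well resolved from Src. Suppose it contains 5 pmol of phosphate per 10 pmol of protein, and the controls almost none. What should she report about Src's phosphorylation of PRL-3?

The label starts on ATP and can end up on Src, on the fusion protein, or as free phosphate. Electrophoresis removes unused ATP and free phosphate and separates autophosphorylated Src. The no-substrate control excludes labelled Src fragments at the band position, while the no-kinase control excludes bacterial kinases and bound ATP. Phosphotyrosine survives ordinary staining, so the counts represent Src-dependent labelling of the fusion.

Within that band, phosphate could sit on GST, which has tyrosines of its own and is not tested by either control. To change the conclusion, however, the tag would have to carry most of the 5 pmol. GST is compactly folded and a poor Src substrate, which is why it routinely serves as a carrier and negative control in these assays. The pGEX2T linker adds no tyrosine. Roughly equimolar Src could give some background, but half a phosphate per molecule from the tag alone is unlikely.

Label could also be lost, since PRL-3 is a phosphatase. Its catalytic activity is very weak, though, and any removal would lower the figure rather than create a signal. The denominator is sensible, as 500 ng of a roughly 46 kDa fusion is about 11 pmol.

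She should report that Src directly phosphorylates GST-PRL-3 in vitro to about 0.5 mol phosphate per mol protein, with PRL-3 the likely acceptor. A GST-only lane or thrombin cleavage would formally confirm that assignment. The figure is an average under these conditions and does not identify the sites or establish phosphorylation in cells.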